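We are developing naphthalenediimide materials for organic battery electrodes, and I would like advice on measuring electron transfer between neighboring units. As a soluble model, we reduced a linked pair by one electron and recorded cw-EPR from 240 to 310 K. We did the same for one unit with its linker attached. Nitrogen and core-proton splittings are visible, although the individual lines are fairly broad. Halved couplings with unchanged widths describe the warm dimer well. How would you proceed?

Each line you see is an envelope, probably covering small couplings to linker and side-chain protons. When the electron moves between units, those couplings average too, shrinking their width contribution by as much as √2. Finite-rate broadening can mask that shrinkage, so your agreement cannot establish the fast limit or justify keeping the widths.

I would first measure the hidden couplings with proton ENDOR on frozen monomer and dimer. If the two agree, simulate the monomer spectrum to obtain isotropic values, checking any DFT estimates against it.

Build a two-site model containing your resolved nuclei plus the largest hidden proton couplings. Only the occupied unit's nuclei should couple. Now make exchange negligible and refit the monomer's remaining width at every temperature, because retaining the original would include those protons twice. Lock these widths and adjust only the rate for the dimer.

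This approach has little testing beyond porphyrins, so run it with and without the added protons. Also compare near-infrared bands of both anions, since EPR narrowing alone cannot distinguish hopping from coherent delocalization.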